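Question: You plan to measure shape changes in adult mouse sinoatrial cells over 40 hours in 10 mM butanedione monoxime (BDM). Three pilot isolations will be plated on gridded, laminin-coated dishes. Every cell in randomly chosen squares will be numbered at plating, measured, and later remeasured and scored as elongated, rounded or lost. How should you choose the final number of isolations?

Model answer: Comparisons across time can mislead when the sample's membership changes. In ancient dental plaque, shifting proportions of two related bacteria can imitate evolution within one. The equivalent here would be measuring only the few fresh-looking cells that remain while others shorten and round up, as can happen in BDM. But that requires cells to leave the record unnoticed, and every numbered cell is accounted for.

An ordinary power calculation is therefore appropriate. Laboratories report mixed outcomes with BDM, and this pilot checks the local one as it stands. Calculate each isolation's change in length and spindle percentage, and use the size and variability of those changes to set the number.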